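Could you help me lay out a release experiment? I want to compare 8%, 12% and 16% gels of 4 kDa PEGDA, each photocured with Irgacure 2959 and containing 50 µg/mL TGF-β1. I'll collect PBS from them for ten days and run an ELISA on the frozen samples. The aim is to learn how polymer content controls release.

A quick reading could mistake three nearly flat curves for excellent retention. TGF-β1 cured into this polymer at such doses gives less than 2% detectable release, and the missing protein is probably at least partly damaged by radicals. Even with 20 kDa PEGDA, recovery stays below 10%.

Start with one formulation and your actual TGF-β1 dose, since an abundant stand-in such as lysozyme can look perfect while telling you nothing about it. Check the collected protein with a reporter cell assay as well as ELISA.

On the same day, divide a TGF-β1 solution four ways: no treatment, lamp only, initiator only, and both. Signal lost solely in the combination implicates curing, while preserved signal leaves trapping or tethering in play. Freeze and thaw a dilute spike in your collection tubes and PBS to see what handling takes.

If the trouble lies with the cure or gel, first try casting blanks, washing them thoroughly and soaking TGF-β1 in. Check these against cured-in gels in a shared release medium. Start the polymer series once one route yields enough active protein.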